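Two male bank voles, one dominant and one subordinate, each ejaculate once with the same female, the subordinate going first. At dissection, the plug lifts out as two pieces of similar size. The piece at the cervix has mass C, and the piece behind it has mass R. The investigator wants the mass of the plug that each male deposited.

Let the first male deposit A, of which an amount D is lost. The second deposits B, of which x joins the cervical piece, as can happen despite a clean split. Assuming the rest forms the rear piece,

C = A − D + x, and R = B − x.

Thus R understates B by x, while C overstates the retained first plug by x. Two weights cannot determine four unknowns, so record A and B as missing. A single mating removes the rival's effects: weigh each male's plug that way after at least a week's rest, or use seminal vesicle mass validated against such plugs.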